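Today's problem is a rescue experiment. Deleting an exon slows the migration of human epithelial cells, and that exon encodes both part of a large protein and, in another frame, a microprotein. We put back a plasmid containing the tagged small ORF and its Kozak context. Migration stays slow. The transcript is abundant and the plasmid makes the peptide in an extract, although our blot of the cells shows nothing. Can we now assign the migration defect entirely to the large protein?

We cannot, because a rescue tests a protein only if the cells make it. Think about what we discarded during cloning. Native sequence well upstream of the Kozak motif can help ribosomes recognize an internal start, sometimes enough to outweigh the upstream AUGs that come with it. Without that sequence, they may scan straight past.

So first, put three plasmids side by side: our original, one restoring everything from the relevant transcript's 5′ end, and that long version with its upstream AUGs mutated. The intact leader tells you about regulation. The mutated one is your candidate for high yield, since those AUGs still repress.

Second, measure protein and mRNA in the cells you will rescue, delivering the constructs exactly as you will then. An advantage seen with DNA can dwindle with mRNA transfection and turn into a disadvantage in extracts. Our cell-free product is useful as a size marker, but it doesn't establish cellular expression.

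Third, find out where the ribosomes go. Tag the product of a downstream AUG in another frame, keeping the 3′ sequences identical, since changes there can alter expression too. At similar mRNA levels, more downstream product with less microprotein suggests skipping.

Fourth, look again at the AUG-free leader. If it works, expression doesn't require reinitiation, whatever the natural message does.

Fifth, ask whether length alone suffices. Try an unrelated, AUG-free leader matched for length and GC content, then shorten the native one progressively from its 5′ end.

Sixth, mutate the microprotein's own start and check that the band disappears.

The evidence for this effect is slim, its mechanism is unknown, and many small ORFs need no help, so these checks must decide for our gene. Now repeat the migration assay with a construct that demonstrably expresses, using its start mutant as the control. Only then does a failed rescue count against the microprotein.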